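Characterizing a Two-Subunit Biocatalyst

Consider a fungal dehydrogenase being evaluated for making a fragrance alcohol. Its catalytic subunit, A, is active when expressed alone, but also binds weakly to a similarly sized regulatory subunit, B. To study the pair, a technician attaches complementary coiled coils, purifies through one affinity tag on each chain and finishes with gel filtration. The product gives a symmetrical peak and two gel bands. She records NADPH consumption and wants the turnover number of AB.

A rate can be assigned to AB only once the sample's composition is known. If A forms a stable homodimer, even this elaborate purification can leave roughly as much AA as AB. Their similar sizes hide the mixture on the column, and together they supply both bands.

Begin by labeling the subunits with different fluorescent tags and comparing gel filtration profiles with and without the coils. Ready formation of AA, with AB appearing only when tethered, is a warning.

The essential measurement is the molar ratio R of A to B in the assayed pool, obtained by calibrated fluorescence. Provided only AA and AB are present, the AB fraction is f = 2/(R + 1). Three A chains per B chain thus means that half the dimers are AB.

Next, assay AA alone under identical conditions. With all rates expressed per dimer, calculate k_AB = [k_obs − (1 − f) × k_AA]/f. This assumes independent activities, which can be checked with a mutation shown to break AA while sparing AB. Without these measurements, report only the activity of the preparation.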